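## One holding potential can hide an inhibitory current

GABA-A and glycine inhibitory postsynaptic currents (IPSCs) can reverse at different voltages in the same whole-cell recording, although both receptors pass chloride. With a high-chloride internal, GABA-A currents can reverse about 10–15 mV negative to glycine currents, and up to about 30 mV negative to the calculated chloride equilibrium potential (ECl).

Comparing amplitudes at one voltage then confuses conductance with driving force. A component nearly vanishes close to its reversal. Between the two reversals, a large inward glycine current can mask an outward GABA-A current.

## Where the reversals separate

The gap occurs in light-evoked IPSCs of mouse cochlear nucleus bushy and multipolar cells with 38 mM internal chloride, although bushy cell reversals lie closer to ECl. Results differ between labs, so check your own preparation.

One untested explanation is that GABA synapses lie on poorly clamped distal dendrites. A real local chloride difference is also possible.

## Compare slope conductances

Measuring both current-voltage relations in each cell is recommended, though its accuracy has not been compared with single-voltage ratios in this preparation. It takes about nine minutes per condition and does not correct poor dendritic clamp.

1. Using a caesium internal with 3 mM QX-314, evoke IPSCs from −107 to +13 mV in randomized 10 mV steps. Run four repeats with 10 seconds between trials.
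2. Repeat in 2 µM strychnine to isolate GABA-A currents, then add 10 µM gabazine to confirm complete block.
3. Average baseline-subtracted currents over a fixed window, such as 4–20 ms after stimulus onset. Correct voltages for junction potential and uncompensated series resistance.
4. Estimate the glycine curve as control minus strychnine, which assumes stable recordings and linear summation.
5. Take each curve's zero crossing as its reversal and its slope at −60 mV as its conductance.

## Check your own reversals

Before relying on single-voltage ratios with any internal, measure both reversals in about five cells per type. Measure drift in time-matched recordings without the blockers. A gap beyond drift and error shows that such ratios are biased, but does not identify the cause. If the reversals clearly agree, compare currents well away from that measured value. A poorly resolved component leaves the check inconclusive.

## When one voltage is enough

One voltage suffices for measuring somatic current at that voltage, or tracking percentage changes in one isolated component away from its stable reversal. For approximate ratios, hold far from both measured reversals, for example at +42 mV. Otherwise, unless the reversals clearly agree, compare slope conductances.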